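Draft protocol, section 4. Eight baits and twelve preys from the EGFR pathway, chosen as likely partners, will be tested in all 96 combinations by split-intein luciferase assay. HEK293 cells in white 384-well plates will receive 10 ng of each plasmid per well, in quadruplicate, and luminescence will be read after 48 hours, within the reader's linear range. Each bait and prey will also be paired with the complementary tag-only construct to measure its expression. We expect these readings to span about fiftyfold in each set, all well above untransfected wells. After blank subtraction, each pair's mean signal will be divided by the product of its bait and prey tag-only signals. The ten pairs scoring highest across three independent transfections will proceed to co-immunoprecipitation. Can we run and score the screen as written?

Once the plasmids enter the cells, we get very different amounts of each protein, so some correction makes sense. The tag-only readings are reasonable proxies, and since all should sit well above untransfected wells, we won't be dividing by noise. Quadruplicates and independent transfections handle uneven delivery.

Next the proteins meet. Chance encounters should scale roughly with the product of their concentrations, as should weak binding, so our denominator suits both. But when the intein halves splice, the reaction is irreversible and uses up one bait and one prey. The product rule holds only while most of each remains unreacted. We have chosen likely partners and given them 48 hours, so an efficient pair could consume much of its scarcer member. Its signal would then follow that member alone. Staying within the reader's linear range doesn't help, because this ceiling arises inside the cell.

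Would that change our top ten? Take two equally good pairs that splice to completion, one with both proteins at level 1 and the other with both at 50. The second gives 50 times the light but is divided by 2,500, so it scores fiftyfold lower. We would risk sending poorly expressed pairs to co-immunoprecipitation ahead of strong, abundant ones, and all three transfections would repeat the bias.

Dilution can reveal this cheaply. If both partners' tag-only readings fall fourfold, a pair obeying the product rule falls sixteenfold and keeps its score, whereas a fully spliced pair falls only about fourfold.

I am confident the assay is worth running, but the scoring is unproven, so we should not adopt it as written. Let's add a plate with bait and prey at 2.5 ng, including their expression controls, holding tag-only plasmid and total DNA constant. We keep the formula if scores hold across doses, and otherwise choose our ten by comparing pairs of similar expression.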